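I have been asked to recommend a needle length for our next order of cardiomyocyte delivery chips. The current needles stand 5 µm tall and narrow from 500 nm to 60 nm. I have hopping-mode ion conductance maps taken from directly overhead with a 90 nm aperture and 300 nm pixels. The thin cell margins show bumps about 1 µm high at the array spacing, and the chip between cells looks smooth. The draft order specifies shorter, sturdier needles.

A quick reading would declare the needles snapped and have us redesign a chip that may be intact. Each bump could be membrane gathered around a whole needle whose protruding tip never registers.

The walls lean only arctan[(500 − 60)/(2 × 5000)], or 2.5°, from vertical, and the tips are smaller than the aperture and much smaller than a pixel. A pipette descending alongside would keep nearly its full current until it met membrane or floor. That would also explain the smooth areas.

I need to face the walls, so I will set both pipette and hopping axis 30° above the chip. That requires hops above 5/sin 30° = 10 µm and leaves shadows of 5/tan 30° ≈ 8.7 µm, which I can inspect by turning the sample. After slope correction, height is w sin 30° + u cos 30°, where w runs back up the pipette and u is its upward perpendicular.

Evidence for such disappearances is limited, so I will try an unused chip first and check it afterward by electron microscopy. The order waits until I know whether shafts rise above those bumps.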